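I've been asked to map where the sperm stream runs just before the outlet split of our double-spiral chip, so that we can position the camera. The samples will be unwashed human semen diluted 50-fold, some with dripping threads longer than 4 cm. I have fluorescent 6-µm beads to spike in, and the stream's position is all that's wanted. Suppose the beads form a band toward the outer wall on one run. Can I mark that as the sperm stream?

Viscous semen does cause trouble in this chip when the job is removing leukocyte-sized particles. Most 10-µm beads move outward with the sperm at first, and clearing them takes about four passes of the outer fraction, with the inner fraction discarded each time.

My beads are 6 µm, though, and that size travels much as sperm do across viscosity grades. The sperm themselves stay in their usual place in thick samples. Since I'm measuring position alone, extra passes would add nothing. I'll run once and center the camera on the bead band.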